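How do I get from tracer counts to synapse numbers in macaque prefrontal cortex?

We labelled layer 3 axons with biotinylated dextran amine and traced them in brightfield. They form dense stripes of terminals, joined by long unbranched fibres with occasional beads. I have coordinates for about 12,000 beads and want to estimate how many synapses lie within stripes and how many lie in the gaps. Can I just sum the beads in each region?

Those sums each need their own conversion, because a bead on a connecting fibre may not be a synapse. On superficial pyramidal axons in cat V1, the synaptic fraction is about 1 in clusters but about 0.55 on straight links, where the other swellings contain mitochondria and lack vesicles. If your fibres behave similarly, your gap estimate would be nearly twice the truth.

Classify the axon as terminal cluster or link, record bead sizes and your cutoff, and compute synapses = beads × synaptic fraction for each class.

You need to measure those fractions yourself, since the cat figures come from limited HRP-filled material. Under the light microscope, choose beads of all counted sizes from both classes on several axons. Follow each right through serial EM sections, scoring vesicles and a postsynaptic density. Keep the negatives in the denominator and check that axons agree before pooling. Where boutons make multiple synapses, use average synapses per bead.

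Meanwhile, you can show a scenario using 1 for clusters and 0.4 to 0.7 for links, clearly labelled as borrowed from cat.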